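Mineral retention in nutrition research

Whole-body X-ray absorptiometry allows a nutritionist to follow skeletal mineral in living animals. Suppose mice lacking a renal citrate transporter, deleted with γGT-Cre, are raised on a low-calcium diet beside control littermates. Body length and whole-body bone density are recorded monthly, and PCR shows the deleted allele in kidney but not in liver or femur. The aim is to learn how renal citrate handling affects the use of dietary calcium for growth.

These readings arise partly from the spine, which contributes length and mineral and develops from different embryonic tissue than the limbs. γGT-Cre can recombine there while the femur tests negative. Malformed vertebrae could then shorten the mouse and raise or lower projected density, whatever the kidney does.

Before crediting renal citrate handling, run deletion PCR on spine separately in several mice, inspect tails, and radiograph for wedged or fused vertebrae. If the spine is positive, rely on excision-negative limb bones. The evidence comes from one floxed gene, so check each cross.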